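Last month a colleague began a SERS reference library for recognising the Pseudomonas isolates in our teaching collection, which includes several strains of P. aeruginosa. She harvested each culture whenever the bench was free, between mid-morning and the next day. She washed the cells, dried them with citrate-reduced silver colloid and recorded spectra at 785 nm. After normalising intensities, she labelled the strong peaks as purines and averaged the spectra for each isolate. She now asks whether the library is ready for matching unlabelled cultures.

It is not ready, because a match could reflect culture age as much as identity. Washing removes the medium, but drying kills most cells and appears to release their contents onto the silver. Pyocyanin, although normally secreted, can therefore dominate washed P. aeruginosa. It may do so in late exponential phase yet be negligible both earlier and in a blue-green overnight culture. Her averages may blend pigment and nucleobase spectra.

She should rebuild the library as follows, giving most care to timing and assignment.

1. Start every culture at optical density 0.15, and harvest at roughly 3, 6 and 24 hours, regardless of colour.
2. Adjust each harvest to optical density 0.3 and confirm by plating. A severalfold excess of cells can change the pattern, probably through competition for silver sites, and normalising cannot undo that.
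3. Wash the cells from 1 mL three times in water, mix with 80 µL of colloid, and dry 10 µL drops on foil for 90–180 minutes.
4. Measure the dried ring with a spot about 60 µm wide, or average many positions.
5. Compare whole spectra with standards on the same colloid. Look for pyocyanin near 1350, 1560 and 1600 cm⁻¹, and for guanine, adenine and uracil near 663, 735 and 799 cm⁻¹ respectively.
6. Check carry-over with blank colloid, sterile medium and the filtered final wash. Also measure supernatant from cells mixed with colloid but never dried. Bands unique to dried cells support release during drying.
7. Record triplicates on three separate days. Choose a harvest time that reproducibly separates the isolates, and use it for references and unknowns alike. Six hours is often the steadiest, with exceptions.

The evidence comes from one laboratory, and the pigment's intracellular origin is inferred. Some isolates give nucleobase bands instead, so she must establish each one's behaviour in her own medium.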